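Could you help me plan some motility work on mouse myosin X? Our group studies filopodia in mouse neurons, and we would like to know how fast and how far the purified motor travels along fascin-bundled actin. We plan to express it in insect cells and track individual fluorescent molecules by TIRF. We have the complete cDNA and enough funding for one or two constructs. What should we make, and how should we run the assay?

Most people would begin by removing the tail and adding a leucine zipper. Myosin X autoinhibits, and the roughly 0.6 µM dimerization Kd of its isolated coiled-coil implies only about 2% dimer at 7 nM, so the intact motor looks hopeless.

That reasoning gives the wrong prediction for human myosin X. The full-length protein, freshly diluted from about 10 µM to 7 nM, walks processively on filaments and fascin bundles without cargo, activating lipid or a zipper. The result is established for the human motor, so use its conditions as your starting point and check for runs with your first mouse preparation.

1. Put monomeric mWasabi on the N-terminus of the full-length protein. Keep to this tag, since others may behave differently.
2. Co-express it with calmodulin using baculovirus, and keep the purified stock at about 10 µM.
3. Prepare chambers with immobilized bundles, and motility buffer at pH 7.0 with 50 mM KCl, 0.5 µM calmodulin and 1 mM ATP.
4. Once the microscope is ready, dilute the motor to 7 nM. Mix 1 µL of stock with 99 µL of buffer, then 7 µL of that with 93 µL of buffer. Load immediately.
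5. Record by TIRF at 30 °C, and measure the speed and length of each directed run. Use 2 µM ATP if you later want to resolve steps.

As a guide, human myosin X runs for a few seconds and averages about 2 µm on bundles at 1 mM ATP.

If nothing walks, test the preparation in a gliding assay. An active motor that gives no runs justifies a forced dimer, made from the mouse equivalent of residues 1–938, a flexible 19-residue linker and a leucine zipper. Hold your second construct in reserve for that, and clone the full-length motor now.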